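It is easy to read all the RNA on a nitrocellulose blot as protein-bound, since free RNA supposedly passes through. Some membranes, for reasons unknown, retain free RNA as well, which shows up in a sample never crosslinked to protein.

Likewise, an enzyme that works slowly on cellulose may seem to prefer soluble sugar chains when it is probably just stuck to the fibres. Close replicates give no warning. In each case, unintended retention by a solid can pass for a property of the molecules.

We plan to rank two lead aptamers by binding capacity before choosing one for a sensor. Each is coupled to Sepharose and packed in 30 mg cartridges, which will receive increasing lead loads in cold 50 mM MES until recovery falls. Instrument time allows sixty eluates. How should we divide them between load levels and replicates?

Any such allocation presumes that the solid holds only what its designed sites hold. Background uptake recurs in every run, so averaging cannot remove it. Lead on the backbone and support would be counted like free RNA on the blot, inflating capacity and perhaps favouring whichever sorbent simply carries more DNA.

Because dilute buffer permits divalent metals to bind DNA of any sequence, settle the medium first. Load in 5 mM MgCl₂ at pH 6.0 and wash with 5 mL, both at 4 °C. Spend nine eluates on triplicate 30 ng loads of both aptamers and poly-T, looking for about 80% recovery against 10%. Then run eight higher loads in triplicate per aptamer in that medium.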